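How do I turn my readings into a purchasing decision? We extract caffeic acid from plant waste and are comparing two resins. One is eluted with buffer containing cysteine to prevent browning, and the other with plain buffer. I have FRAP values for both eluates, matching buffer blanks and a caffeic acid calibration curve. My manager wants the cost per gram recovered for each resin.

Remeasure the cysteine eluate first, or that resin may look several times cheaper than it is. A twofold molar excess of thiol can roughly double a phenol's FRAP response, and cysteine with caffeic acid can approach fivefold. Your blank misses this bias because cysteine barely responds alone. A correction assuming one or two recycled electrons per thiol also tends to fall short.

Add mercury(II) acetate before the reagent, using about 2.5 moles per mole of cysteine. It is highly toxic, so arrange hazardous-waste disposal. If the remaining cysteine is unknown, try a range of doses and work on the plateau where solutions remain clear. Both incomplete masking below one equivalent and cloudiness above 2.5 push readings upward.

Experience with this comes from a few pure compounds, so verify it in your buffer. Mercury should not move the blank, and masked caffeic acid plus cysteine should fall within about 10% of caffeic acid alone.

Then calculate grams recovered from the masked concentration and eluate volume, and divide cost by that. CUPRAC would give an additive total, but that includes cysteine.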